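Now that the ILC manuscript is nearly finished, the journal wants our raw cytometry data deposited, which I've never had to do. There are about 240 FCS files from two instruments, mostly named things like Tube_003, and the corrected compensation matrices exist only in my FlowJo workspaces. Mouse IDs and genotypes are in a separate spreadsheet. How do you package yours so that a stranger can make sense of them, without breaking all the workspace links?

I'd keep the filenames and let a manifest explain them, since renaming is what breaks links. Work on a copy, with one folder per experiment and instrument, each holding its FCS files and workspace. That also stops one Tube_003 overwriting another.

Make the manifest a CSV with one row per file, giving its path, date, instrument, mouse ID, genotype, sex, tissue, treatment, panel, compensation matrix and figure. FlowJo's Table Editor can export filenames and keywords to get you started. Include the single stains, unstained controls and FMOs.

Export each corrected matrix from the matrix editor as a CSV, and state in a README that these supersede the matrices embedded in the files. Add the panels with clones and detectors, the FlowJo version and a gating PDF, using the MIFlowCyt checklist as a guide. An ACS archive saved from FlowJo is a useful extra because it bundles workspace and data.

Unless the journal specifies a repository, Zenodo is straightforward, taking zipped folders and providing a DOI. ImmPort suits NIAID-funded work. If your repository requires unique filenames, rename copies by script, record both names and relink the copied workspaces.

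Before uploading, have a colleague open the package on another computer and reproduce one published percentage using only the README.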